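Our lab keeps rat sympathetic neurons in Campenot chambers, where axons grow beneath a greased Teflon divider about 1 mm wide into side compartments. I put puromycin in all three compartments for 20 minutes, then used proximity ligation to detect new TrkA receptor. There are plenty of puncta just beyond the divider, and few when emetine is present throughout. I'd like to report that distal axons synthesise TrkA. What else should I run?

Repeat the experiment with puromycin in the side compartments only. Fast transport can cover a millimetre in 20 minutes, and grease cannot stop cargo travelling inside axons, so your present puncta could include somatic protein.

Keep fluid lower wherever you add label, fix immediately, and confirm that the central cell bodies remain unlabelled. In matched chambers, label only the centre and count distal puncta to measure crossover. Side-only labelling supports local TrkA synthesis if its axonal signal exceeds that of emetine-pretreated axons, especially if it also exceeds the crossover signal.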